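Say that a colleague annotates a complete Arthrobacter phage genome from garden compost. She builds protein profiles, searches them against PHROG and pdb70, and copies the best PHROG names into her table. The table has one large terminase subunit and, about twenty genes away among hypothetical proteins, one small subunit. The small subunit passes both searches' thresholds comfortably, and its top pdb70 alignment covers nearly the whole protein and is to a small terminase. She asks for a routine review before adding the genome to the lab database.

Her annotation can stand. The distance between the two terminase genes may catch a reviewer's eye, since they are usually adjacent, but an unusual position alone is not enough to reject a name that structural evidence supports.

Renaming is called for in a different set of circumstances. A role that is normally filled once appears twice, one copy broadly matches the structure of another kind of protein, and that copy's neighbors agree with the other function. In that event, copying the family's label can carry a naming error into the table despite an excellent score.

Here, the deciding fact is already in her output. The protein matches a small terminase of known structure along nearly its entire length, which supports the name independently of how the PHROG family was labelled. No other gene claims the role, and the hypothetical proteins around it suggest no alternative. Downgrading it would remove a well-supported assignment.

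She should keep "terminase small subunit" and add the genome to the database without further analysis.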